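Does a signal in the right place prove that the right molecule is there?

On a chromatography plate, a fungal extract may give a spot exactly where the hormone auxin belongs. It can still be another compound, betrayed by its colour and by failing to strengthen when the fungus is fed auxin's precursor.

On an anion-exchange column, arginine emerges with something from unwashed glass vials, probably released by their surface. The two are integrated as one peak, so dilute samples read high. Both methods give different substances one address.

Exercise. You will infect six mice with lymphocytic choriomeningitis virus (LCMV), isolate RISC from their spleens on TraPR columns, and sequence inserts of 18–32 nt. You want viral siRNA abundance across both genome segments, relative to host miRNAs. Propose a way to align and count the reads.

Solution. Selecting by length gives another shared address, and all its residents would be scored as the target. Here 21–23 nt corresponds to the arginine peak, inflated by viral 5′-end fragments spreading from 20 nt. These carry a non-templated G, seem largely Dicer-independent and survive TraPR. Unlike the vial contaminant, they come from the infection, so an uninfected blank cannot reveal them.

Use local alignment, accepting three soft-clipped bases as part of each read's length. At both ends of both segments, flag reads starting with the extra G and tally them separately. Leave the termini unmasked, since likely siRNAs are concentrated there. Report unflagged 21–23-nt reads per million host miRNA reads.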